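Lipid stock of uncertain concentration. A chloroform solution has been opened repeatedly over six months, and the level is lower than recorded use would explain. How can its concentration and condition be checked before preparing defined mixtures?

Assume chloroform has evaporated and the stock is stronger than labeled. For a phospholipid, measure concentration by phosphate assay and condition by TLC. If it is cheap or polyunsaturated, simply replace it.

Warm the vial to room temperature before opening, and sample with a glass syringe in a fume hood.

- For concentration, run a Bartlett or Rouser assay on dried triplicates of about 50 nmol against 0 to 100 nmol phosphate standards, digested alongside them. Rouser digestion needs a hood rated for perchloric acid.
- For lipids without phosphorus, dry an aliquot under vacuum to constant weight. Use at least 5 mg on a balance reading to 0.01 mg. For fluorescent lipids, use absorbance and the supplier's extinction coefficient in the specified solvent.
- For condition, run 20 to 50 µg beside fresh lipid on silica in chloroform/methanol/water (65:25:4), then stain with primuline or iodine. A slower lysolipid spot and a faster fatty acid spot indicate hydrolysis, while streaking suggests oxidation or overloading.

Discard stock with extra spots or new yellowing. Phosphate assays count degraded lipid too, and TLC can miss early oxidation, so use a fresh ampoule for sensitive phase behavior work.

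If it passes, aliquot into glass vials with PTFE-lined caps and store under argon at −20°C. Weigh each vial after use and before reopening to reveal future evaporation.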